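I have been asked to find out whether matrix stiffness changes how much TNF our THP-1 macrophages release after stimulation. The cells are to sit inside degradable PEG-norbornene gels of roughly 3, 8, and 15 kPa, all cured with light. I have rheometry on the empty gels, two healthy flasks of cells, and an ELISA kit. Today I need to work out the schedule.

The usual schedule would be to differentiate on plastic, lift the macrophages, and cast them, but that risks gels full of dying cells. Macrophages can survive poorly through a cure that monocytes tolerate, however healthy they look beforehand. Radicals are the suspected reason, though detachment or unsuitable adhesion ligands may contribute. My most important decision is therefore to cast monocytes and differentiate them afterward.

I will suspend untreated cells at 5 million/mL in precursor made in PBS. My starting recipe is eight-arm PEG at 7 mM norbornene groups, 5 mM crosslinker thiols, 2 mM laminin-derived adhesion peptide, and 2 mM LAP. Thin 30 µL gels will get two minutes of 365 nm light at 10 mW/cm².

Each gel then goes into 500 µL of RPMI with 10% serum and 200 nM PMA for 72 hours, with some kept PMA-free as monocyte controls. Before stimulation, I will wash at least twice and switch to PMA-free medium. If unstimulated TNF is high, I will try longer washes or a rest period.

For survival, I will count live and dead cells in confocal stacks on days 1, 3, and 7. For differentiation, I will digest four pooled gels in 1 mL of 300 U/mL collagenase at 37°C for up to 30 minutes, pipetting every ten minutes. After pelleting at 150 × g for five minutes, I will stain surface CD11b, then fix, permeabilize, and stain CD68. By flow cytometry, the cells should resemble plastic-differentiated macrophages more than my untreated encapsulated controls.

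Support for this order comes from one soft formulation near 2.6 kPa, and experience elsewhere is mixed. I must run both checks at every stiffness and divide TNF by viable cell number. Otherwise, unequal survival or differentiation could pass for an effect on secretion.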